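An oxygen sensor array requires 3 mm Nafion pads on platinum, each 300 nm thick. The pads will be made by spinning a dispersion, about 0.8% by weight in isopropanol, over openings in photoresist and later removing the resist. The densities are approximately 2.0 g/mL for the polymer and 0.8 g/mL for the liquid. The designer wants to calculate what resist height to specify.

Work backwards from the finished pad. The solids volume fraction is φ ≈ 0.008 × 0.8 / 2.0 ≈ 0.003. Evaporation conserves polymer, so wet thickness = dry thickness / φ, or about 100 µm.

In a simple model, a wall of height H emerges when the liquid falls to that level, at a solids fraction of roughly dry thickness / H. The obvious tenfold margin, 3 µm, emerges at 10% solids, after about 97% of the liquid has gone. By then a continuous, tearable sheet may be forming. A 20 µm wall emerges at 1.5%, when the dispersion can more readily separate into pools.

Therefore specify 15–20 µm resist. That range comes from one laboratory's practice; the model makes it plausible without fixing a minimum.

Spin at 750–1000 rpm for 3–10 seconds and oven-cure at 120 °C for 20 minutes. Establish stripping conditions on a coupon, then check pad thickness, rims and losses. If bridges appear, first reduce the Nafion deposited.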